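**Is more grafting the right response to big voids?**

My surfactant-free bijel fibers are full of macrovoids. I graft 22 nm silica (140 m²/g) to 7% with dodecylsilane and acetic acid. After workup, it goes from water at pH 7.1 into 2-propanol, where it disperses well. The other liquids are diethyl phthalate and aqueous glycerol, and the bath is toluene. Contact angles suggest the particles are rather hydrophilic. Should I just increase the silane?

**Best answer:** Yes. Changing the silane can be a distraction when silica enters the alcohol still acidic, as it does after just three water washes. At around pH 3, it gives much coarser domains with little sign in the contact angle. Yours leaves water at pH 7.1, so that cause is absent. Low coverage explains both the hydrophilic films and the voids, and an ordinary grafting series is the right next move.

1. Aim for 13%, 15% and 17%, keeping your 7% batch as a reference. At your pH, 17% is the most promising. Be cautious about going higher, because structures tend to coarsen again around 20%.

2. Work out moles of silane as target fraction × silica mass × specific area × silanol density / Avogadro's number. Assuming 4 silanols/nm², your three targets need about 0.12, 0.14 and 0.16 mmol per gram.

3. Run each reaction at 70 °C in ethanol, water and acetic acid. Wash three times in water and finish your usual workup at the same pH as before, so that only coverage varies.

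4. Exchange into 2-propanol with two centrifugation cycles, ending at 30–40 wt% solids. Make sure the more heavily grafted particles still disperse close to their primary size.

5. Make each precursor with 16 wt% silica and a near-critical liquid mixture, such as 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume. Extrude all of them into toluene under identical conditions.

6. Compare confocal images from the middle of each fiber to its surface. If you need hexane for imaging, include 5 vol% pentanol and saturate it with cetyltrimethylammonium bromide so the specimens hold together. Reserve that mixture for microscopy.

Choose the coverage that removes the macrovoids and gives a fine network throughout. A few larger water cavities can remain even in good fibers. The optimum may differ with your silica, so let the images decide.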